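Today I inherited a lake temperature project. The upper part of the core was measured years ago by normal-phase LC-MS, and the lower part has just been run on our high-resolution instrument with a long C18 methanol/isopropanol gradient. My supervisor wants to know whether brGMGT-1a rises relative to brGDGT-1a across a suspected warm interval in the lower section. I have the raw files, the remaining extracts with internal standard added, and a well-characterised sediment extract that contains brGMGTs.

Before interpreting climate, I need to be sure of my numerator. In the old runs, brGMGTs came about 20 minutes after the unbridged lipids. Reversing the phase sounds as though it should put them first, especially as isoprenoid GMGTs do elute early on C18. However, brGMGT-1a is more likely to follow brGDGT-1a closely, split into maxima around 0.4 and 0.7 minutes behind it. If I search early, I could miss it or end up building a climate story on brGDGT-1b.

First, I'll find brGDGT-1a at m/z 1022.010 in each file.

Second, I'll pull out 1019.994 and go through the minute following that apex, including the tail, and afterwards the rest of the chromatogram.

Third, I'll hold both mass windows near 3 ppm. The bridged compound's second carbon-13 isotope peak is only about 9 ppm below brGDGT-1a, so loose extraction could contaminate my denominator.

Fourth, I'll get fragment spectra for all candidates. The ring in brGDGT-1b gives it exactly my target's formula, but it loses a complete alkyl chain easily. I want peaks in which that loss is suppressed.

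Fifth, I'll run the characterised extract in both modes, compare distributions and measure our own delays. The expected ones come from marine particles on one gradient, and our spacing or splitting could differ.

Sixth, I'll integrate both confirmed peaks, add [M+H]⁺, [M+NH₄]⁺ and [M+Na]⁺ wherever they appear, and normalise to the internal standard. I'll treat brGDGT-1a likewise. I won't attach the old normal-phase isomer names to the two peaks.

Then I can see whether the area ratio rises across the interval. Without response factors it is only an index for comparing these samples, so I can't simply splice it onto the older record or feed it into a normal-phase temperature calibration. Any more highly methylated brGMGTs will need their own verification.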